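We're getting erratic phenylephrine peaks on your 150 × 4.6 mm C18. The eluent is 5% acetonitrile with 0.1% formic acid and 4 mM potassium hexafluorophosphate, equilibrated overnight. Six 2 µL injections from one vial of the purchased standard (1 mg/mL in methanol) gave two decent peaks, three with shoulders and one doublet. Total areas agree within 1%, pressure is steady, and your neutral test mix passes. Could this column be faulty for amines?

A faulty column is unlikely. My best bet is the methanol in your standard combined with the low salt concentration. Phenylephrine is very polar, and methanol is a much stronger solvent than your 5% acetonitrile eluent, so part of the band can run ahead before the plug is diluted. Normally 2 µL would be harmless, but when retention depends on only 4 mM hexafluorophosphate, even that can give shapes that change between injections. The mechanism is uncertain, but the plug may disturb the local counterion equilibrium. Your constant areas fit this, and well-retained neutrals would be much less affected.

Dilute the standard tenfold with mobile phase and overlay six 20 µL injections. That keeps the same 2 µg on the column, with only 10% methanol in the sample. Consistent single peaks confirm the cause. For routine work, dilute further if sensitivity allows, or dissolve solid phenylephrine hydrochloride in mobile phase, allowing for the salt factor. Prepare samples in the same diluent.

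If the method allows, also raise the hexafluorophosphate to about 20 mM, which should make it more tolerant of the sample solvent, and expect more retention. If you must keep both the low salt and the methanol, try 0.5 µL. Check either change with six more injections.

If the peaks become repeatable but remain lopsided, inject 2 to 5 µL of the diluted solution. Improvement points to overload, which protonated amines show readily at low ionic strength. Keep the smaller load, or use the higher salt concentration.

If retention also wanders or has shortened, the phase may have partly dewetted, which some C18 packings do in highly aqueous eluents, especially after the flow stops. Rinse out the salt with 10% acetonitrile, wash with about 20 column volumes of 80%, return to 10%, and equilibrate with fresh eluent at 30 °C until retention is steady. Fresh eluent matters because hexafluorophosphate slowly hydrolyses in acid.

Should a small injection in mobile phase still split, check that strong needle wash isn't entering with the sample, then try another column, since a neutral mix doesn't test behaviour towards amines. If that one works under identical conditions, send technical support both sets of chromatograms and the column's serial number to request a replacement.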